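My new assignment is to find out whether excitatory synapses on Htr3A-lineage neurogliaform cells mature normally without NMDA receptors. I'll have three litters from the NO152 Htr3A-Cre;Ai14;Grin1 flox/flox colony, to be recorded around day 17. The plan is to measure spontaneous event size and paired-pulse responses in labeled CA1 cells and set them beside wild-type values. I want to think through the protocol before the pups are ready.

I can't let the label define my knockout group. Only about one labeled cell in four loses all synaptic NMDA current here, and about two in four keep NMDA/AMPA ratios above 1. Cells below 1 have larger events and lower paired-pulse ratios than wild types at this age, so mixing in escapers could blur both readouts.

Perhaps recombination is incomplete, though lineage might also explain why Nkx2.1-Cre works so much better. My protocol is the same either way.

Every cell needs a ratio after my main measurements. With inhibition blocked and one fixed lacunosum-moleculare stimulus, I'll record peak AMPA at −70 mV, then peak NMDA at +50 mV in 5 μM DNQX. My first 15 or so mutant cells, from several pups, will serve as calibration against age- and lineage-matched controls. I'll inspect raw NMDA amplitudes too, since stronger AMPA responses lower ratios.

Escapers become my within-slice controls, backed by reporter-negative neurogliaform cells and wild types in case they have partial loss. I'll request twice the litters and analyze cells on either side of 1 separately.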